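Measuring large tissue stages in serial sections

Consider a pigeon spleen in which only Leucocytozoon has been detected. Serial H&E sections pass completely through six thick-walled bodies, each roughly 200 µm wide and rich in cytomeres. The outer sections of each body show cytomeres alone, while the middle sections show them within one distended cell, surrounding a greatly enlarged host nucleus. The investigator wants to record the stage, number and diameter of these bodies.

Such a series arises when the knife passes through a host cell that has expanded around a growing megalomeront. The enlarged nucleus, known as the central body, occupies only part of that cell. Peripheral cuts therefore miss it, while deeper cuts pass through it.

Had only a peripheral section been available, the stage would have been uncertain. Numerous small meronts lodged in a blood vessel can produce a similar walled profile. When further levels reveal no central body, the wall is examined by smooth muscle actin immunostaining, interpreted together with any cellular lining, luminal erythrocytes and vascular branches.

In this spleen, every body has already been traced to a single host cell with a central body. The stage is thus established, and vascular staining is unnecessary.

The investigator should proceed with routine measurement. Follow each body through the series so that it is counted once, select its widest profile, and measure the diameter with a calibrated scale, stating whether the wall is included. The findings are reported as six megalomeronts with their individual diameters.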